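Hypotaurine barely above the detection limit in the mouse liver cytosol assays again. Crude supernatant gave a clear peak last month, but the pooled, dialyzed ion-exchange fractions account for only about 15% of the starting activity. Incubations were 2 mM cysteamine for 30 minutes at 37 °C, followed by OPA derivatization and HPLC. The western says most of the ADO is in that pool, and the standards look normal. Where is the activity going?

The best bet is that ADO lost its iron, or the iron oxidized, during chromatography and dialysis. The western detects inactive protein equally well. Preincubating the pool for 10 minutes with 20 to 100 µM fresh ferrous ammonium sulfate and 1 mM ascorbate should restore some activity. Catalase at about 0.1 mg/mL and a matching boiled blank are important, because free iron promotes thiol oxidation and peroxide formation.

Next is substrate loss. Dialysis removes glutathione and other reductants, so cysteamine may be turning into cystamine during the incubation. An Ellman's assay at 0 and 30 minutes, without added reductant, will show this. Fresh cysteamine with about 1 mM TCEP is the fix, once standards confirm that the OPA response is unchanged.

Third, the starting activity may be overstated. Crude liver supernatant contains hypotaurine and other OPA-reactive amines that dialysis removes, so it needs zero-time and no-cysteamine blanks. Recovery should also be compared as total units in the linear range, since a dilute pool near the detection limit gives an unreliable percentage.

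The quickest test is one run comparing the pool alone, with iron and ascorbate, with TCEP, and with both, alongside retained crude and a crude plus pool mixture. Rescue identifies the fix. Weak activity in the retained crude points to storage damage, while a less than additive mixture suggests inhibition or product loss. A hypotaurine spike carried through the incubation separates those two. If nothing helps, adding back a 3 kDa filtrate of fresh crude tests for another missing small molecule.

For the next prep, I would use fresh liver, omit EDTA, include 10% glycerol, and replace dialysis with a quick desalting column, assaying each stage that day. Concentrating the pool five- to tenfold and shaking the incubations with ample headspace should also lift the peak, since ADO is not saturated with oxygen in air. If it stays small, try 40 to 55% glycerol in the incubation, which speeds purified mouse ADO severalfold at 2 mM cysteamine, apparently by favoring productive substrate binding. Check that it helps your pool at 37 °C, and match glycerol across crude, fractions and standards.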